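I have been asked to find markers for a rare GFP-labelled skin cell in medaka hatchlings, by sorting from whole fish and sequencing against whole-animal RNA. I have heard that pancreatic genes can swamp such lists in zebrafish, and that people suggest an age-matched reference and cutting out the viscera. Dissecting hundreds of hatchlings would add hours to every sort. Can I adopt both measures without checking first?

Age matching is cheap, so yes to that, but dissection needs evidence. In one zebrafish line compared with mixed-stage larvae, pancreatic enzymes rank first despite GFP-versus-PE gating, and some true markers fall around 100 or below. Medaka could behave similarly, perhaps through co-sorted pancreas, perhaps through carry-over set against younger fish.

I will compare elastase and a known target gene by qPCR in sorted cells and same-age hatchlings. Dissection gets a trial if elastase is enriched while reporter-negative siblings leave the gate empty. Regardless, I will annotate hits by tissue, sample at least 150 deep and confirm candidates by whole-mount in situ hybridization.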